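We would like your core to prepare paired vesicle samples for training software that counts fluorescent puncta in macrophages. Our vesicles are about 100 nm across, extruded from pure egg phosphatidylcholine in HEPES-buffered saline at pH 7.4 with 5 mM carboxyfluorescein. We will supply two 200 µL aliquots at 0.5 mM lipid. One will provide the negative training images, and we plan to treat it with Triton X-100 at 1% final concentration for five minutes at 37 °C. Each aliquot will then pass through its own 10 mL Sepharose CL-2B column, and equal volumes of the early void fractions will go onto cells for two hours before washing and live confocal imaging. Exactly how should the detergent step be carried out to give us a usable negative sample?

We need this sample to produce no vesicle puncta while leaving the macrophages looking normal, so let's follow the lipid, dye and detergent through the procedure.

First, do we have enough Triton? At 1%, we have about 10 g/L divided by 625 g/mol, or 16 mM, against at most 0.5 mM lipid. That is at least 16/0.5 = 32 detergent molecules per lipid, far beyond what solubilization requires. Egg phosphatidylcholine is fluid at 37 °C, and we have no cholesterol or protein to leave resistant fragments, so five minutes is ample.

Could Triton reach the cells? Applied directly, it would lyse them, and even a little could alter uptake or autofluorescence and teach the software to recognize injury. But Triton micelles are only around 10 nm across, well within the pores of CL-2B, so they should elute much later than 100 nm vesicles. Our load is only about 0.2/10 = 2% of the bed, and we are taking the early void, which favors a clean separation.

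Could vesicles re-form as the detergent is diluted? Gel filtration can do that, but the lipid here travels with a large excess of Triton. Any vesicles that did form would enclose only heavily diluted dye. Free carboxyfluorescein is charged at pH 7.4 and elutes late, so it should also miss our fractions. The negative will lack lipid as well as dye, which is fine for teaching the software what cells without labeled vesicles look like.

So we can keep your plan. We add 22 µL of 10% Triton X-100 in the same saline to the 200 µL aliquot, giving 10% × 22/222, or about 1%, and add 22 µL of saline to its partner. We mix gently without foaming, hold both at 37 °C for five minutes, and load each onto its own column equilibrated in detergent-free saline. Since the negative will have no peak to follow, we collect the same early elution window as for the intact sample.

We can be quite confident of healthy cells showing only their native autofluorescence, with no extra detergent removal needed.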